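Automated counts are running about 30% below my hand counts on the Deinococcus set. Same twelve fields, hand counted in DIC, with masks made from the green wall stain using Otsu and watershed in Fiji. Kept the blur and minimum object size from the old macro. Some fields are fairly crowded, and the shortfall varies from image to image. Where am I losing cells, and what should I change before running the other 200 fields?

You are most likely losing cells inside diads and tetrads. Fiji's binary watershed cuts at constrictions, so it misses cells sharing a flat septum, especially in crowded fields. If your green stain is BADA, it can also leave D. radiodurans septa essentially dark, so sisters look like one cell. Check the raw green images against DIC.

Overlay the masks on your hand counts in the three worst fields and look for these errors:

- If several cells share one mask and septa are visible, reduce the blur to about one pixel and try MorphoLibJ's Morphological Segmentation on the greyscale wall image, using the border image setting so that septa become boundaries. If septa are dark, segment from DIC instead, and add Nile Red to future samples to show them.
- If cells disappear at Analyze Particles, rerun with no minimum size, then set it just below your smallest real cell. Check the units and edge exclusion too.
- If dim cells never reach the mask, subtract the background and use a local threshold, since bright clumps push Otsu's cutoff up.

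Make sure both methods use the same rule for when a septating cell becomes two. If merging persists, or you are segmenting DIC, try Cellpose, fine-tuned on a few corrected fields.

Tune on eight fields and test on the other four, aiming for agreement within about 5 to 10% with no trend with crowding, before running the 200. Avoid a blanket correction factor, because your error varies between fields.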